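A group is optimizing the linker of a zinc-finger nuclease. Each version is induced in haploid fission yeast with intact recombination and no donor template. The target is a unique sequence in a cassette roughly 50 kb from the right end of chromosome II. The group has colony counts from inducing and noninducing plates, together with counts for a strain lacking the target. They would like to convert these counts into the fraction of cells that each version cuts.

Let c be the fraction of cells cut and r the fraction of those that still form colonies. Induced over uninduced counts, normalized to the no-site strain, give

S = (1 − c) + cr = 1 − c(1 − r).

The familiar estimate c = 1 − S therefore requires r near zero. Beside a dispensable end, r can approach one. Degradation can cross some 20 kb of unique DNA to a repeat, which recombines with another chromosome end, leaving no target to recut. Then S is about one whatever c is.

One remedy is to make r small. Use an internal site with essential genes on both sides and no nearby flanking direct repeats, and verify that cutting kills.

The other is to count healed cells. With a marker distal to the cut, the fraction of colonies losing it is L = cr/S, which approaches c as r approaches one. Induce without marker selection, recover on noninducing medium, replica-plate, and subtract uninduced loss. Confirm by PCR, since subtelomeric markers can be silenced. This relation rests on mechanism, so validate it by qPCR across the site soon after induction.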